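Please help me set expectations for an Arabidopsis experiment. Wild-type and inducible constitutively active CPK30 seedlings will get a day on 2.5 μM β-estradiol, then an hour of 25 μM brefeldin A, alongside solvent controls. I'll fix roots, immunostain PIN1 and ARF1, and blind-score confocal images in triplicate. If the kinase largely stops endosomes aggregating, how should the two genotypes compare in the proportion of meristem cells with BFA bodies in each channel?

Let's start with what each channel reports. In Arabidopsis roots, brefeldin A inhibits sensitive ARF exchange factors such as GNOM, blocking recycling and causing endosomes and the trans-Golgi network to clump. PIN1 is cargo that becomes trapped in those clumps, while ARF1 marks the Golgi and trans-Golgi network/early endosomes themselves. An hour at 25 μM should give clear bodies in both channels in wild type.

We might worry that the kinase moves ARF1 off endosomes, so that aggregates form without being labelled. To mislead us, it would have to strip away most of that signal, since a moderately dimmer body would still score as present. Nothing here points to such a large effect, and the induced seedlings without BFA would reveal it as a loss of puncta and a rise in diffuse staining. PIN1 also gives us a second view, because aggregates that had merely lost ARF1 should still collect cargo.

We might also wonder whether BFA itself releases ARF1 into the cytosol, as it does in many mammalian cells. Arabidopsis roots have BFA-resistant exchange activity, notably GNL1 at the Golgi, and ARF1 remains visible in and around BFA bodies, so that concern does not undermine the readout.

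If the kinase largely stops aggregation, we should therefore see BFA bodies in most scorable wild-type meristem cells and in a much smaller proportion of induced CPK30 cells, in both channels. In the CPK30 roots, ARF1 should remain in dispersed puncta, and PIN1 should lie at the plasma membrane or in small spots, with few large bodies. Both genotypes should have essentially none without BFA, and uninduced CPK30 seedlings given BFA should resemble wild type. We should score PIN1 among the cells that express it, mainly the stele and endodermis, and expect the two channels to fall together without necessarily giving identical percentages.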